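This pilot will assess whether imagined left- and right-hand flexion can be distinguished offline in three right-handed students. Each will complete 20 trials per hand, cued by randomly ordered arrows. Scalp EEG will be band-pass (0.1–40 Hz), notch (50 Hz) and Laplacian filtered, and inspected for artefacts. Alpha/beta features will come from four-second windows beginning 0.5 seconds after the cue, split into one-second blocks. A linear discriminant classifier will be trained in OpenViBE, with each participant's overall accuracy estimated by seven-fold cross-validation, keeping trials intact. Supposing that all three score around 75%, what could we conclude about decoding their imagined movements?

Let's sit in the student's chair. We wait without knowing which hand is next, so neither anticipation nor growing fatigue can reliably track the label. An arrow appears, we interpret it within a few hundred milliseconds, and we begin imagining flexion. Alpha and beta rhythms weaken over the opposite sensorimotor cortex. By the time our window opens, the main visual response has passed and imagery is developing. Four seconds is a comfortable time to sustain it, and drifting off in the last block would mostly cost accuracy.

Might we be doing something else as well? We could glance along the arrow, attend to that side or tense the hand. Eye movements are mostly slower than our feature bands, and inspection and the Laplacian further limit their influence. Attention can lateralise posterior alpha, but it would have to persist through much of the window, with no peripheral target to hold it. Slight tensing can't be excluded without EMG. Still, imagery is our sustained task and readily gives accuracy of this size, so it remains the likeliest source.

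Now we step back to the classifier. Could it simply favour one hand? With 20 trials each, always answering left earns 50%. At 75%, the two hands' recognition rates must average 75%, so even the extreme split of 100% and 50% requires real discrimination. A confusion matrix will show any asymmetry, but it can't erase that result. Keeping trials intact also stops neighbouring blocks from leaking between training and testing.

We could therefore conclude that left- and right-hand imagery trials are distinguishable offline, with moderate accuracy, in each of these three students. Counting only 40 independent trials, 75% has a rough chance probability of 0.001 and an uncertainty of about 13 percentage points either way. That is a successful pilot for individually trained, within-session decoding, with online control and performance in other people still to be tested.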